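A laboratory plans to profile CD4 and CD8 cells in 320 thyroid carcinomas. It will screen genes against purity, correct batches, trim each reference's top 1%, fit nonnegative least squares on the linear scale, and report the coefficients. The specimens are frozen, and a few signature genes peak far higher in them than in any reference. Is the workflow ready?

Two lookalike components must split a fixed quantity, so any edge for one leaves the other undercounted. Microscopists labeling broken DNA meet a similar problem when ordinary nucleotides, probably by outrunning dyed ones, leave some ends invisible.

Here the edge comes from extreme genes, whose squared errors can swing T cell signal toward either subset. The resulting seesaw could be mistaken for immune antagonism.

The workflow needs another step, because trimming references overlooks extremes confined to tumors. Calculate the CD4–CD8 correlation before interpreting or pooling subsets. At -0.3 or below, remove the union of each tumor's top remaining signature gene from both matrices and refit, repeating until r exceeds -0.3. That endpoint does not establish accuracy, so verify that distinguishing markers remain and compare with subset staining.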